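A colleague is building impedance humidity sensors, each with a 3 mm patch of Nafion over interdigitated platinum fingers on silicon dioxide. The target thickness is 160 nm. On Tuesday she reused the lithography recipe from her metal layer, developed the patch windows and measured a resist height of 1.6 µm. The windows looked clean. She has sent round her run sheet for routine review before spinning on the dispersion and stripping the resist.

The usual approach is to make the resist about ten times as thick as the finished film, and its flaw here is that it ignores the solvent. Her metal arrived as vapour, whereas the Nafion will arrive in a liquid containing roughly 0.3% solids by volume. Dividing 160 nm by that fraction gives a wet layer of around 50 µm. Her resist would lie beneath it for most of the drying, so the patches could join the surrounding film and be torn during stripping.

I recommend reworking the wafer as follows.

1. Replace the resist with 15–20 µm of AZ 4620 and reopen the windows. This matters most, because tall walls poke through while the dispersion can still flow apart into isolated patches.
2. Prepare the coating from one part 5% Nafion and five parts isopropanol. Thick resist has tolerated this mixture, though alcohol attack is possible.
3. Spread it at 750–1000 rpm, stopping after 3–10 seconds.
4. Give it 20 minutes in a 120 °C convection oven to help it bond. About 60–420 nm should remain.
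5. Work out liftoff on a spare piece bearing the smallest patches, finding a solvent, soaking time and level of agitation that remove the baked resist.
6. On that piece, look for raised rims with a profilometer and count detached or bridged patches. Read thickness within the patches, as wells can retain extra liquid, and tune dilution or speed before running the wafer.

Should bridging appear, she should cut the quantity of Nafion before lowering the walls.

I cannot say her original resist would certainly fail. The recommendation reflects one laboratory's work on features of a millimetre or more, and the minimum height has not been established. Any later miniaturisation needs a fresh check, especially for patches nearly as narrow as the resist is tall.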